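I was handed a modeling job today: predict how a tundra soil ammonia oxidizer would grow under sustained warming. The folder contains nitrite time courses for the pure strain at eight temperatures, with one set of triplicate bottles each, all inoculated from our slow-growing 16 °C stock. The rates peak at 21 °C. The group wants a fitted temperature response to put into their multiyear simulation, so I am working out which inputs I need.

These curves come from cells spending their first few generations at a new temperature. The 21 °C peak could fade, even beyond passage two, and my model would exaggerate growth under warming. Before fitting, I'll run that temperature, its neighbors and a 16 °C control through at least three passages, keeping dilution and transfer nitrite fixed. I'll compare slopes of ln(nitrite) against time and take the fastest stable temperature as the optimum. Evidence for such fading is limited, so the peak may survive. I'll allow a year for any cold reruns.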